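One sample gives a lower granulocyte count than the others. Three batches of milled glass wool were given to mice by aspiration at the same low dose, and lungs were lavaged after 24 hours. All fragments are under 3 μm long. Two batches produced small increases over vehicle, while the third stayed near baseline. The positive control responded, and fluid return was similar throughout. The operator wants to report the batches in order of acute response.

Multiply each animal's total cell count by its granulocyte fraction, and rank the batches on those values. Use absolute numbers, because percentages also shift when macrophage numbers change.

A low count deserves suspicion when long fibres have been given. They can cause congestion, cell aggregates and interstitial thickening that may prevent cells from washing out, and ranking then requires sections of unlavaged lungs from the same time point. These batches contain only fragments below 3 μm, which macrophages can engulf completely. With no long fibres present, that concern gives no reason to dose extra animals, and the usual reading applies.

Plot the individual mice, then compare the batches with vehicle and with one another, allowing for multiple comparisons. Give group estimates with confidence intervals, and list batches as tied where the data cannot separate them. If the difference holds, report that the third batch recruited the fewest granulocytes at this dose. Keep the conclusion to the first day, since an acute assay does not establish long-term safety.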